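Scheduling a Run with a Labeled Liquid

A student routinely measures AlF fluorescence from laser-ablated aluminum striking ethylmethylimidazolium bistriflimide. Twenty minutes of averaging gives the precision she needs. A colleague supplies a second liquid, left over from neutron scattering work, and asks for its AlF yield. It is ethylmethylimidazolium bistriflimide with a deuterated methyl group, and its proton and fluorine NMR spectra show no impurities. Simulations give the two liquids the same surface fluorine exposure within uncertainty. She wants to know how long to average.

Book the usual twenty minutes for the new liquid, and expect about the same signal, just as the simulations suggest.

Predictions from exposure become unsafe when the anion changes. Triflate, for example, gives roughly a tenth as much AlF as bistriflimide even when its CF₃ groups are similarly exposed, probably because of competing reactions or loss of AlF. Such predictions also mislead when the alkyl chain is lengthened, since fast projectiles probably reach fluorine beneath the alkyl layer. Here both liquids are bistriflimide salts with the same chain length. Deuteration leaves the fluorine chemistry, the bulk fluorine density and the surface packing essentially unchanged. Her existing reference is already a measurement on the right anion, so she needs no separate pilot or tenfold allowance.

She can proceed in the ordinary way.

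1. Set the expected ratio of sample signal to reference signal, r, to 1.

2. Multiply the reference averaging time by 1/r if signal shot noise dominates, or by 1/r² if background dominates. Both give twenty minutes, and the reference needs its own twenty minutes as well.

3. Keep the customary ablation fluence. Raising it helps with weak producers, but there is no reason to expect one here.

4. Alternate the labeled and ordinary liquids at identical fluence, so that drift in the plume or probe is not mistaken for a difference between them.

5. Subtract the background and integrate each signal over the ablation–probe delay. Use the same window for both, ending it before AlF scattered from the chamber walls returns.

6. Divide the labeled liquid's integral by the reference integral, and estimate the uncertainty from the repeated pairs.

An unexpectedly weak result would call for an independently sourced sample, also verified by proton and fluorine NMR. Otherwise, she can report the ratio and finish within a normal session.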